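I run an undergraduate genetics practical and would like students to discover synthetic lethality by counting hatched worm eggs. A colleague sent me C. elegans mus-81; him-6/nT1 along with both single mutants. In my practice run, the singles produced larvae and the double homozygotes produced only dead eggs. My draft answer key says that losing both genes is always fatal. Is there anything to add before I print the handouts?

Change that answer, because the outcome for this pair depends on how the parents were maintained. Homozygotes from nT1 stocks give dead eggs, but those from hT2 stocks should give roughly 15–20% hatching, although neither group carries a balancer. Pooling the whole class's counts would never expose this.

Obtain or build a well-outcrossed mus-81/hT2; him-6 stock with GFP-marked hT2, and freeze some immediately. Have students pick non-green L4s from green mothers and score the fraction of their eggs that hatch. They can compare this with the product of the single-mutant viabilities, about 36%, and discover a synthetic reduction.

Nobody knows why the stocks differ, and the evidence is narrow enough that genetic background could contribute. Check it yourself by propagating unbalanced double homozygotes, genotyping the survivors and trying a second allele.

If you only have the present strain this term, the key should read: "No eggs hatched from homozygotes derived from an nT1 stock. The balancer may contribute, so complete lethality requires confirmation through another route."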